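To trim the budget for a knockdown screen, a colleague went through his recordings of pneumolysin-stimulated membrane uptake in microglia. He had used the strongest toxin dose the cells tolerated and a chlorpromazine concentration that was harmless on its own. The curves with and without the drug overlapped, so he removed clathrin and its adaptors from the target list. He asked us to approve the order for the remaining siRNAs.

The toxin was already at its tolerated limit before chlorpromazine was included. Together they may have injured the microglia and masked inhibition, so the screen could omit the genes that matter. Evidence for this interaction is slim, but checking is cheap.

Before ordering, he should repeat vehicle, drug, toxin and combination treatments at this and several lower toxin doses, measuring the propidium iodide-positive fraction during uptake. He should judge inhibition only where uptake remains stimulated, positivity is below about 5%, and the drug adds no damage. Until then, the clathrin genes stay on the list.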